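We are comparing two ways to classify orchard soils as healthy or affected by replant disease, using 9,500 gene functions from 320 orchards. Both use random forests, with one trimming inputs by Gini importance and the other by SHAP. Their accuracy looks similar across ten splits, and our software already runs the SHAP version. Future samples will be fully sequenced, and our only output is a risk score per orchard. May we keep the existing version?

Evaluate your existing pipeline on untouched orchards, keeping all trimming and tuning inside the training data. If it performs well, keep it.

Similar accuracy can conceal trouble when a shortlist requires passing the importance knee in every split. There, Gini averaged across roughly 20 forests often preserves more than SHAP, though results vary and you would need to compare selection frequencies yourself. Easy classification would also call for checking earlier rounds for discarded markers. You deliver only scores, so interchangeable inputs are acceptable and held-out performance is the right criterion.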